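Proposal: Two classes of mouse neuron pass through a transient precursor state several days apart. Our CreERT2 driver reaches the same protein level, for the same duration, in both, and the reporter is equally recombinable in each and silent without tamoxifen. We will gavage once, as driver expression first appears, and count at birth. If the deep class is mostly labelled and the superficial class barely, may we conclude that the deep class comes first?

Review: Leaky recombination is the customary objection, but the reporter stays off without drug.

More to the point, the authors infer order from how completely successive cohorts are marked. That can fail when an inducer lingers into a later, more responsive population. In the primitive streak, an early dose with T-CreERT2 labels late cardiac mesoderm about threefold better, probably because T has risen, so order must be read from loss of label as dosing is delayed.

Such a reversal needs the later cells to have some advantage that offsets declining drug. Here they have the same enzyme level, time and target, leaving drug exposure to explain the difference. The conclusion would stand, and I recommend the single dose as written.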